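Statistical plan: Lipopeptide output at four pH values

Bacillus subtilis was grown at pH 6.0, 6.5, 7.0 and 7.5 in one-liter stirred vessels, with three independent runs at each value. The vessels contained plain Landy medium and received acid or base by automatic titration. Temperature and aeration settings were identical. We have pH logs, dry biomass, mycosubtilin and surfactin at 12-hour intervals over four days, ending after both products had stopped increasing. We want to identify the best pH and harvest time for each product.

The four conditions will be compared directly. A pH series can mislead when its acidic cultures are buffered with MES and the others with MOPS, because MES can reduce lipopeptide production independently of pH. These vessels were regulated by titration and contained neither compound. No buffer comparison or repeat experiment is needed.

We will confirm from the logs that each run tracked its setpoint, then plot biomass and both titers over time. Each product will be analyzed with a mixed model containing pH, sampling time and their interaction, with run as a random effect. Titers will be log-transformed if their spread grows with the mean.

Specific productivity for each interval will be the change in titer divided by the mean dry biomass concentration and the elapsed hours. We will tabulate it with titer and the ratio of the two products, then recommend a setpoint and harvest time with confidence intervals for the expected yield. Lower output at an acidic setpoint will be read as a real effect of operating at that pH.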